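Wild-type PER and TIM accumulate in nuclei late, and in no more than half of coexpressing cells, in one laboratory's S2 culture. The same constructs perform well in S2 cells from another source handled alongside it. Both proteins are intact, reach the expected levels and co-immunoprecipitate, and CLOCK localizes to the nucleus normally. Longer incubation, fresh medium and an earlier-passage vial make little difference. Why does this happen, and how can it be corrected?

The likeliest cause is that this S2 subline has too little importin alpha 1, which binds TIM and imports it with PER in tow. CLOCK can enter without it. S2 stocks diverge considerably between laboratories, and an earlier vial would share any long-standing difference.

To check, blot both lines for importin alpha 1 and cotransfect PER and TIM with either the constitutively expressed importin or empty vector. Use the full-length protein, since import needs its importin-beta-binding domain. If entry becomes earlier or more complete, include a fixed amount routinely. Keep matched wells without it, since extra importin alters timing and might hide subtle defects. Alternatively, adopt the cells that work, freeze a large low-passage bank, and repeat the key comparisons in them.

If importin does not help, consider altered phosphorylation, since Shaggy and CK2 promote entry and Doubletime can restrain it. Compare PER and TIM mobility shifts in both lines on a Western time course, and try cotransfecting Shaggy or CK2 separately. Excessive export comes next. Rapid nuclear accumulation after two to four hours in 10 to 20 nM leptomycin B would suggest that the proteins enter but are poorly retained. Persistent infection is less likely, but test for mycoplasma before banking and keep the cultures apart. Screening subclones is another fallback for kinetic work.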